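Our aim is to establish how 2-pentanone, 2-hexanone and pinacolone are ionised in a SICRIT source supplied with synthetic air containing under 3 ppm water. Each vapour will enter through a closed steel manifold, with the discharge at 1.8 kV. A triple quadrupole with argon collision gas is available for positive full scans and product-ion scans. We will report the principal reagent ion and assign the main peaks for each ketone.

We will test for dissociative proton transfer, since detecting NO⁺ does not establish adduct formation. Blanks starting at m/z 10 will reveal whether 29, probably N₂H⁺, dominates. Its reaction energy, PA(ketone) − PA(N₂), where PA is proton affinity, is roughly 320–350 kJ/mol and should leave little MH⁺.

The deciding comparison will set each dry full scan, without collision energy, against collision-induced dissociation of MH⁺ formed in humidified air, starting near 20 V. Shared major fragments, with weak M+30 and radical-cation peaks, will support this route. The mechanism will remain an inference, and some fragments may arise otherwise.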